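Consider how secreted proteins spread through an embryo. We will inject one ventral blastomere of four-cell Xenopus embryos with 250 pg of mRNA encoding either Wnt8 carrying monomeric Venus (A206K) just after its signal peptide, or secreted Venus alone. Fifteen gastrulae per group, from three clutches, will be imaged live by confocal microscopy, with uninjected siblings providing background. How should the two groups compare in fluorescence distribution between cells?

Each mRNA will be inherited by a patch of ventral descendants, and both products will pass through the secretory pathway. Some will remain inside, especially the Wnt8 fusion, which needs lipidation and escorted export. Source cells may therefore glow in both groups, and the useful comparison is along boundaries between non-expressing neighbours.

The tag could conceivably spoil Wnt8 folding or activity. To change this comparison, though, it would have to largely abolish secretion or surface binding, and merely weakening signalling would not do that. Placement after the signal peptide preserves entry into the pathway, Wnt8 tolerates N-terminal tagging reasonably well, and A206K prevents Venus from driving clustering. I would expect the distribution to survive, although claims about signalling range would need an activity assay.

Once outside, Wnt8 can bind heparan sulfate and receptors, which concentrates it at cell surfaces, with some subsequently endocytosed. Venus alone has nothing comparable to hold it. It will diffuse through the clefts and be diluted into larger spaces, including the blastocoel. Because the clefts are much thinner than the confocal detection volume, the little that remains gives a weak signal.

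Expect Wnt8-Venus to outline cells visibly, often as puncta, strongest near the source and fading over a few cell diameters or somewhat more. Secreted Venus should be faint and diffuse between cells, possibly barely above the uninjected background, with no comparable gradient. Its dimness would reflect poor retention, and it may well have travelled farther than Wnt8.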